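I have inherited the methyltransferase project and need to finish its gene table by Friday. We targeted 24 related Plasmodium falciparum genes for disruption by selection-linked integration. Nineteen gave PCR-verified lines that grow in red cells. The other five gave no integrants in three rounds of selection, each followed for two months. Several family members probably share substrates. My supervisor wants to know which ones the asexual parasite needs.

My instinct is to write "likely essential" five times, but how many failures would I get if none were essential? Roughly one dispensable gene in six can resist this technique, which predicts four of my 24. The repeats don't help much, because a poor construct or awkward locus fails every time.

If p is the essential fraction, f is the failure rate among dispensable genes, and essential genes always fail, then P(essential | failure) = p / [p + (1 − p)f]. Guessing p = 0.05 for this overlapping family, I get only about a quarter. That f rests on thin evidence, so I should check our record with known dispensable targets.

On Friday, then, all five go down as "Undetermined (no integrants recovered)" and stay out of the essential count. I'll search for verified published knockouts, then propose DiCre excision of the catalytic region for the rest. I'll need to confirm excision by PCR, check protein loss where detectable, and follow growth against mock-treated controls for about four cycles. Only if proliferation stops will I write "Essential".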